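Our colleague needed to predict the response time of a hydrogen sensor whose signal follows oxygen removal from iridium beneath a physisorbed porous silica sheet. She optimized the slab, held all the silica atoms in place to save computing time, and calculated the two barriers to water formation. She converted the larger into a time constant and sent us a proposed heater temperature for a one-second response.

The heater setting is not yet supported. Holding the sheet rigid prevents it from lifting over adsorbates and assumes a lateral position that nobody has measured. That position can be worth roughly 0.7 eV in one barrier, or about seven orders of magnitude in its rate constant at 500 K. The calculation also omits hydrogen entry, which could set the response time.

She should rebuild the pathway from her optimized slab in two versions, one with all film coordinates free and one with only x and y fixed at their original values. Adsorbates and upper iridium layers should relax throughout. Neither version gives reliably higher barriers, so neither alone is a conservative choice.

Each needs its own nudged elastic bands, including entry and escape through every film layer, and its own kinetic model. Scaling forward and reverse constants together will reveal which steps affect the response. If the models agree, the sheet's position matters little for this decision. Otherwise she should quote a temperature range. Either way, absolute rates need checking against a measured response.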